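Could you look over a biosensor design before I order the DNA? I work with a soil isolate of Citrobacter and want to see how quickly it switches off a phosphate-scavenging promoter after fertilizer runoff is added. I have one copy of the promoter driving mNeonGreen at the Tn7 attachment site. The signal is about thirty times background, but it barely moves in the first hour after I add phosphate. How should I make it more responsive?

Build your first version with the mild ssrA degradation tag ASV. It should clear old mNeonGreen while leaving enough to measure. You may be tempted by AAV or LVA, but their reputations rest on plasmids. At single copy, either can make a strongly expressed reporter invisible. Tags also affect mNeonGreen unusually strongly, so ASV alone may give a half-life of roughly an hour.

Keep your present strain as the untagged control, and use the original isolate for background. Confirm that it has ClpXP, which ASV requires, and is sensitive to chloramphenicol and spectinomycin. Add both drugs and record fluorescence and optical density every ten minutes for three hours. Divide background-corrected fluorescence by density, then divide the tagged value by the untagged one. The time that ratio takes to halve is your working half-life.

Experience varies among labs and species, and I cannot vouch for prolonged starvation. Measure decay in both phosphate-limited and replenished cells, then check against a shutoff confirmed by RNA. If only the tagged strain is dark, raise expression.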